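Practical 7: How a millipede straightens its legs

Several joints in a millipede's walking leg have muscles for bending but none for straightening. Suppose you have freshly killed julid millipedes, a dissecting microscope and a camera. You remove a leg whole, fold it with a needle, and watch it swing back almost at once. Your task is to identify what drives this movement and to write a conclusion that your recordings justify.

The movement looks elastic, but removing a leg eliminates only the pressure supplied by the trunk. A strongly narrowed coxa, or basal segment, can hold hemolymph inside without a clot or clamp. Your needle then pressurizes the fluid, which reopens the joints on release. The decisive tests are those that let this fluid escape.

Use relaxed specimens in buffered saline. Ethyl acetate vapor leaves the muscles flaccid, whereas ethanol fixation shortens them. Examine the coxal opening, and film comparable bends at five stages.

1. Time extension in an attached leg, with and without raised trunk pressure.
2. Detach the leg with its coxa intact. Bend it repeatedly and number the trials, since gradual slowing may reveal leakage.
3. Remove the coxa and repeat. A sudden change, on the scale of a split second becoming several seconds, points to pressure within the leg.
4. Cut through the middle of the segments on both sides of one joint, leaving the ends open. Rapid extension now supports elasticity.
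5. If that joint extends, sever its ventral membrane while preserving the dorsal hinge. Loss of extension implicates the membrane as the spring.

When stage 3 slows the leg sharply and the isolated joint stays bent, conclude that extension is probably driven mainly by hemolymph pressure generated in the leg during flexion. With whole legs alone, report passive extension independent of trunk pressure, offering local pressure as the likely explanation pending stages 3 and 4. Repeat the series for every species, because similar movements can have different causes.

The evidence behind this procedure is limited and qualitative. Cutting injures tissue, and ratios of times do not give shares of force. Confirmation requires measuring joint torque across angles at controlled pressures. Living animals may also use trunk pressure or push their leg tips against the ground.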